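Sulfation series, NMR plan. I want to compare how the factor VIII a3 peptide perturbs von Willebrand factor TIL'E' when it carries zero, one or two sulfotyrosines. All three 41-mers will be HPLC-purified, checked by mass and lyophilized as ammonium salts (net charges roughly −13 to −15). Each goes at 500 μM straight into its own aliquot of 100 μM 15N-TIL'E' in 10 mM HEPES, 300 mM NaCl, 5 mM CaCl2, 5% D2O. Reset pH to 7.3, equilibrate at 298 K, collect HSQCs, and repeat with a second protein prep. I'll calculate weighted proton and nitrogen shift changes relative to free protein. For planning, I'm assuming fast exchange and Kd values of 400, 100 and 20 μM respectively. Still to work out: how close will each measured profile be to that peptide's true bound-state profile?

In fast exchange, shifts scale with occupancy. Allowing for ligand depletion, the zero-, one- and two-sulfotyrosine peptides should give about 53%, 81% and 95% of their bound-state shifts.

Could added salt move peaks too? Each peptide brings roughly 7 mM ammonium into 300 mM NaCl, a small change that is nearly identical across the series. The peptide's own charges are well screened, and pH is reset, so nonspecific shifts should be minor beside binding shifts.

The occupancy estimates hold. Each profile should keep its bound-state shape at reduced amplitude, so I'll multiply by about 1.89, 1.24 and 1.05, respectively, before comparing them. The unsulfated correction depends most on the assumed Kd.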